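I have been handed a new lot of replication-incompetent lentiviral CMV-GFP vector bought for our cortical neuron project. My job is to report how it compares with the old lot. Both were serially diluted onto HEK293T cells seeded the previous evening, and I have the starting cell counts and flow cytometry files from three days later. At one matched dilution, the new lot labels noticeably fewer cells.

These percentages arise when particles reach a cell, enter it and express GFP, so they reflect both vector activity and access to the membrane. Access becomes a concern in established neuronal cultures, where a hyaluronan-rich matrix appears to hold particles back. For those I would consider fresh hyaluronidase at 10–30 U/mL, left on with the vector for at least two days.

These files, though, come from HEK293T cells plated overnight. They have no mature neuronal matrix, and both lots met the same cells. I have no reason to repeat the assay with enzyme.

I will calculate titres in the ordinary way. I will gate live single cells, set the GFP threshold with untransduced controls, and choose dilutions giving about 1–20% positives, where multiple entries per cell are uncommon. Transducing units per mL equal the cells present at transduction times the positive fraction, divided by the millilitres of undiluted vector added. If the gap holds across usable dilutions, I will report that the new lot is weaker.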